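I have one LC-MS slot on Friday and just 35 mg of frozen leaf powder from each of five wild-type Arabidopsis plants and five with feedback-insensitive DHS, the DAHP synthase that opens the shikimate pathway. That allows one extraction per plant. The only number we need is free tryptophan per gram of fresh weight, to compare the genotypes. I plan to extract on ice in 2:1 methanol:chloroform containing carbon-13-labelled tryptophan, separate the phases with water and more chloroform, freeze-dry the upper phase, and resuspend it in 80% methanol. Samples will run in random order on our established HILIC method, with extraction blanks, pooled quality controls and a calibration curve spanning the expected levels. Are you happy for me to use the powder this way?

With no powder to spare, I want to know whether anything could change the tryptophan result in a way the labelled standard cannot follow. The first opportunity comes before they mix, since thawed leaf could release tryptophan from protein. But frozen powder going into cold methanol and chloroform has its enzymes inactivated quickly, and nothing here is harsh enough to hydrolyse protein. Finely ground tissue should also give up a small soluble amino acid readily.

When water and more chloroform go in, pigments and lipids move down and protein collects at the interface. Could the indole ring take tryptophan down too? It is hydrophobic for an amino acid, but its charged amino and carboxyl groups should keep most of it in the aqueous methanol. The standard is already present, so any loss to the interface or incomplete transfer leaves the ratio intact.

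Freeze-drying will not evaporate tryptophan. Some could oxidise, or remain in the residue when I add 80% methanol, but the carbon-13 form shares both fates. That solvent should dissolve these small amounts easily, and injection behaviour is covered by an established HILIC method.

What travels with it worries me a little more. Deregulated DHS could raise phenylalanine, tyrosine and their products considerably, so the two genotypes may suppress ionisation differently. A pooled control alone would not fix that. However, carbon-13 tryptophan coelutes with the natural compound and experiences the same suppression in each sample. Indole glucosinolates come along too, but they have different masses and do not ordinarily break down to tryptophan.

Is there enough to see? From general knowledge, leaves hold on the order of tens of nanomoles per gram, giving some hundreds of picomoles per tube, which is ample. The curve spans the expected levels, and an unexpectedly high reading would not require more powder. Five plants per genotype could miss a subtle difference, but another extraction method would not change that.

I am confident this measures the number we need, and I am happy to use the powder exactly as planned.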